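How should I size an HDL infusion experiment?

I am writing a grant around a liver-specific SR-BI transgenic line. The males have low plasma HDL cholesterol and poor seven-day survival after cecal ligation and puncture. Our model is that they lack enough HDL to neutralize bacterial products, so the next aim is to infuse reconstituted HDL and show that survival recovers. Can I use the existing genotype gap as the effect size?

That calculation would credit the whole gap to lost neutralization, when much of it could be hormonal. HDL also supplies cholesterol to mouse adrenals. Liver SR-BI overexpression can leave them almost without lipid and weaken their response to sepsis, even if they scarcely express the transgene. A successful infusion would therefore be ambiguous too.

Put a preliminary aim first. Measure Oil Red O droplet area as a percentage of adrenal cortex at rest and 24 hours after surgery. Compare septic corticosterone with wild-type values, because an inadequate response can still rise above baseline.

Then randomize both genotypes to steroids or vehicle. Immediately after surgery, give 1.6 mg/kg 6α-methylprednisolone plus 40 µg/kg fludrocortisone acetate subcutaneously, in 20 mL/kg saline with 3% dimethyl sulfoxide. Follow with half doses daily for four days.

Compare each treated group with its own genotype's vehicle group, since steroids can make the curves converge by harming controls. The evidence is narrow, so your line may show no rescue. Plan the infusion once you know how much replacement helps it.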